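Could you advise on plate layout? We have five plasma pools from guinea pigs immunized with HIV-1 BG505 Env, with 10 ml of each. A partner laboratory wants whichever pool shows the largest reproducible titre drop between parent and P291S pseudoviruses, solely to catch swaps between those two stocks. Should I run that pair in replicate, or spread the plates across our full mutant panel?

You are comparing a parent with one variant, which invites trouble when a change has several effects and only one gets the credit. An S6K1 inhibitor, for example, alters both the kinase's activity and its phosphorylation, so its effects cannot simply be assigned to lost catalysis. Similarly, P291S blocks both 241/289 glycan-hole antibodies and neighbouring C3/V4 antibodies, and naming an epitope takes separate knock-ins and C3/V4 mutants.

That error requires a claim about where antibodies bind, however, and your partner only needs to tell two tubes apart. C3/V4 antibodies may well contribute to the drop, and they will reveal a swap just as well.

Run the pair in replicate, divide each pool's parent ID50 by its P291S ID50, and send the pool with the largest consistent ratio.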